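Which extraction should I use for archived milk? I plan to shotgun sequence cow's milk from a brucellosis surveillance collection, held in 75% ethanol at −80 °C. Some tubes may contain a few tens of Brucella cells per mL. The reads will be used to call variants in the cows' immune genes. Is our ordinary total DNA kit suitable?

Yes. Total extraction falls short when you are looking for scarce Brucella, because cattle reads can swamp it. For that job you would deplete host DNA with HostZERO, which leaves Brucella detectable even after ethanol storage. Your variants, however, are in the cow's genome, so the abundant cattle reads are exactly what you want. Depletion would break open the animal cells and digest the DNA you came for. Keep the milk under appropriate containment until it is inactivated, and go ahead with your total DNA kit.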